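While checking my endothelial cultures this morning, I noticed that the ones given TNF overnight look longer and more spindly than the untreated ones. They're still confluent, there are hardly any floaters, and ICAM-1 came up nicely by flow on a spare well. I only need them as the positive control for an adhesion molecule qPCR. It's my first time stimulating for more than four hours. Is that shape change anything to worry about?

No, that's the normal response to overnight TNF. Endothelial cells reorganise their actin into stress fibres and go from cobblestone to elongated and spindly. It develops over many hours, which is why you haven't noticed it at four. With an intact monolayer, hardly any floaters and good ICAM-1 induction, you have a working positive control, so go ahead and harvest.

The longer stimulation does change which transcripts will look strongest. ICAM1 should still be well up, and VCAM1 usually is too. E-selectin (SELE) peaks within roughly two to six hours and then declines, so a smaller induction than you're used to would be expected. If that's your main target, use a four-hour sample as its control.

Lyse the treated and untreated wells together, directly in the plate, and check that your reference gene gives similar Cq values at equal RNA input. Avoid B2M for this, as TNF can induce it. It's worth freezing small aliquots of the cDNA so you have the same positive control for later plates.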